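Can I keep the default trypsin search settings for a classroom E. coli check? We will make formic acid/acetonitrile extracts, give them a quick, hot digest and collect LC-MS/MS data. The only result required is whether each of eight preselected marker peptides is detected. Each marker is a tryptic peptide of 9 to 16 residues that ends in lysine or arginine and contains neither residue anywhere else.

Yes, the defaults suit this job. None of your markers has an internal trypsin site, so each has zero missed cleavages. The normal allowance of two already puts all eight among the sequences that get scored.

The answer would change if you wanted a broad peptide inventory. Quick, hot digests of such extracts from Gram-negative bacteria contain many peptides with three to five sites left intact. A default search omits those without warning, and permitting five typically gives two to three times as many peptide identifications at a 1% false discovery rate. But the sequences admitted by that change are all outside your list, so it cannot restore an excluded target.

Some of a marker's sequence may remain within longer, partly cut products. Those are different peptides, and finding one would not be a detection of the marker you specified. No search setting changes how much of the fully cut form is in the vial.

Leave the limit at two, apply your normal acceptance criteria, and report which of the eight you detect.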